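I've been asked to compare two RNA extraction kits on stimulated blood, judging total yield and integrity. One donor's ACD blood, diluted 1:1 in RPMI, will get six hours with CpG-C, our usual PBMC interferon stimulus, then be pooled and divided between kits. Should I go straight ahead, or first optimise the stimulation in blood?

Donor variation is the obvious worry, but there is only one donor.

I am moving a stimulus from purified cells into a fuller matrix, which can change the genes it induces. In this format CpG-C can give mainly IL-1/NF-κB transcripts without interferon, whereas small molecules like R848 induce it. The cause is unproven and reports vary, so anyone measuring interferon would need to check.

For that to mislead me, though, my answer would have to depend on which program was induced. I'm comparing yield and integrity from identical starting material, and both kits receive whatever the cells made.

I'll go straight ahead, mixing the pool well, extracting six equal portions per kit, and comparing total RNA recovered and integrity scores.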